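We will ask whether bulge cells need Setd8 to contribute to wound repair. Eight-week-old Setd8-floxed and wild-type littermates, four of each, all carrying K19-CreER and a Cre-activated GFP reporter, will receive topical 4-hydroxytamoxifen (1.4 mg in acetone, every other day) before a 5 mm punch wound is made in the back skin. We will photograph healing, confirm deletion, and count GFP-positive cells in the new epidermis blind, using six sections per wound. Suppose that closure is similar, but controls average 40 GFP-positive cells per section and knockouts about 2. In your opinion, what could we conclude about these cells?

Let's start with what the green cells represent. They are descendants of cells in which K19-CreER switched on the reporter, so our count depends on how many were labelled and how well they then survived, divided and moved into the wound.

Could the knockouts simply start with fewer labelled cells? To explain 40 versus 2, we would need roughly a twentyfold starting deficit. Both groups have the same Cre, reporter and dosing, and a floxed Setd8 allele should not make the reporter harder to recombine. Deletion could kill some labelled cells before wounding, but eight-week-old back skin is normally in telogen, when bulge cells rarely divide and should be least vulnerable. Losing 95% beforehand is unlikely, and we can count labelled bulges away from the wound in the same sections.

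What else do our treatments do? Acetone removes surface lipids and can irritate skin, while hydroxytamoxifen acts on oestrogen receptors and can affect hair cycling and repair. Activated Cre can also stress cells. However, our controls receive all of these and still deliver 40 cells per section, so these effects do not plausibly explain the difference. Reporter activation without complete Setd8 deletion would leave competent green cells in the knockouts, shrinking the gap and perhaps accounting for the remaining two.

With deletion confirmed, we can conclude that the labelled bulge cells need Setd8 to make their normal contribution to new epidermis, which falls by about 95% without it. Similar closure shows that this contribution is not needed to close a 5 mm wound at the measured rate, since contraction and other keratinocytes, including unrecombined bulge cells, remain available. The counts do not distinguish failed division, death or impaired migration, although arrest and death when the cells are called on to divide is the likeliest explanation.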